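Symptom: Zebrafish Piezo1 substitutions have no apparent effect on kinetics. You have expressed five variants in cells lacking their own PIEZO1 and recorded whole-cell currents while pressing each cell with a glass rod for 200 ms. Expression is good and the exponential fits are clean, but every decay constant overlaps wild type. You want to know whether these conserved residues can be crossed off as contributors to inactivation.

Keep them on your list. Cells relax under a stationary rod, so channels probably close from fading force even when inactivation is badly impaired. Retest all five by cell-attached pressure clamp at −60 mV in a high-potassium bath. Apply 500 ms suction steps and average peak divided by end current over three near-saturating pressures. Also measure how much 500 ms at −20 mmHg reduces an immediately following −60 mmHg response. Clear a variant only if both measures match wild type. Laboratories report mixed results, so check how the two stimuli compare for your channel.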